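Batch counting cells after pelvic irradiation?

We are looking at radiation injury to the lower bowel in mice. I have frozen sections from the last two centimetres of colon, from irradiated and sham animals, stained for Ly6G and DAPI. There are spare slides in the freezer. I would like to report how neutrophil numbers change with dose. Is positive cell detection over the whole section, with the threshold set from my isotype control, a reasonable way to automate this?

Best answer: That would count epithelium too. Absorptive colonocytes in the distal mouse colon express Ly6G strongly even in health, although proximal ones show little or none. An isotype control cannot correct for real expression. Subtracting the shams also fails, because radiation can change how much epithelium remains.

Use your spare slides as follows.

1. Stain for neutrophil elastase, EpCAM and DAPI, trying the panel first on healthy proximal, healthy distal and inflamed colon. Add Ly6G to see whether your clone and fixation pick up the colonocytes, since the evidence covers few conditions.
2. Compare sections taken equally far from the anus.
3. Have the software classify epithelium first, then count elastase-positive, EpCAM-negative cells. Check some for ring-shaped or lobed nuclei.
4. Score neutrophils inside epithelium or crypt abscesses by eye.
5. Divide each mouse's total by the length of muscularis mucosae examined, because swelling inflates area.

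Shams should come out near zero. On your existing images, confine automated counting to the lamina propria and submucosa.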